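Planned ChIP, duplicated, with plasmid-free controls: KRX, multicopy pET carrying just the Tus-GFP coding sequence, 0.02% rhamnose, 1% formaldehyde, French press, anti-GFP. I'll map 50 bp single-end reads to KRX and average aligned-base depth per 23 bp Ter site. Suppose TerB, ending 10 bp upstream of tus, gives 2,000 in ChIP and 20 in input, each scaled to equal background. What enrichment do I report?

Consider what your cells go through. Rhamnose induces T7 polymerase, Tus-GFP accumulates from the plasmid, and the protein finds TerB, which it binds very tightly and leaves slowly. Formaldehyde then fixes it before the French press breaks the cells and shears the DNA. Ordinary handling delays are unlikely to empty such a stable site. The cells do contain more Tus than normal, which can fill weaker sites and raise background, so your measurement describes binding under induced conditions. That does not make the TerB signal spurious.

At lysis, each cell also releases many plasmid copies of the tus coding sequence. With KRX as your reference, those reads will pile up on chromosomal tus, just beside TerB. Could they spill over? Your plasmid contains neither TerB nor the intervening 10 bp, so the shared sequence stops at the start of the gene. A read crossing that boundary continues into vector sequence and will normally be soft-clipped or rejected. To add even one base of TerB coverage, it would have to align through at least 11 bases of unrelated sequence, and covering the whole site would take 33 of its 50 bases. An aligner might tolerate a few overhanging bases, but hardly that many.

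Spillover would matter if you extended reads to fragment length or counted in broad windows. You are averaging only aligned bases within the 23 bp site, so the neighbouring pile-up should contribute essentially nothing to either ChIP or input. Scaling to equal background also keeps the plasmid's share of each library from distorting the ratio.

Report 2,000/20, or 100-fold enrichment at TerB over input (log2 about 6.6), for induced Tus-GFP. No plasmid correction is needed at TerB, although coverage within tus itself should not be interpreted as chromosomal binding.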